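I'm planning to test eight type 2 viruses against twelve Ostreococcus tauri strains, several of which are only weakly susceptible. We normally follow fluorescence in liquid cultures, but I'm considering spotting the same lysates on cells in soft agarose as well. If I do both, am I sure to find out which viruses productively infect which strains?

No. Running both catches positives that either alone misses, but it does not establish which result reflects productive infection. It is still worth doing. Weakly susceptible strains can clear in agarose without lysing in liquid, for unknown reasons, so your usual screen can miss up to about half of their plate positives. Agreement on the highly susceptible isolation host does not rule this out. Test all twelve strains both ways, with the same lysates, starter cultures, light and temperature, and report each assay separately with its dose.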